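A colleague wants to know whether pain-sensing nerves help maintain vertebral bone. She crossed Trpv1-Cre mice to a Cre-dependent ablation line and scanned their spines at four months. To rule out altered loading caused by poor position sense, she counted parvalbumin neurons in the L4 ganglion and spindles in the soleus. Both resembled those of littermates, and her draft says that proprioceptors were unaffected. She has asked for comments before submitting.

That sentence needs evidence from the muscles that load the spine. Some proprioceptors express Trpv1 before birth, so Trpv1-Cre reaches them, and these supply back muscles. Back proprioceptors form only about a tenth of the L4 pool, so both her checks could miss their death. She should compare ablated mice with littermates for parvalbumin neurons per T6-T9 ganglion, absolute numbers of innervated erector spinae spindles and tendon organs, and VGLUT1 boutons on median motor column neurons. If these are reduced, altered loading remains a possible explanation for any bone change.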